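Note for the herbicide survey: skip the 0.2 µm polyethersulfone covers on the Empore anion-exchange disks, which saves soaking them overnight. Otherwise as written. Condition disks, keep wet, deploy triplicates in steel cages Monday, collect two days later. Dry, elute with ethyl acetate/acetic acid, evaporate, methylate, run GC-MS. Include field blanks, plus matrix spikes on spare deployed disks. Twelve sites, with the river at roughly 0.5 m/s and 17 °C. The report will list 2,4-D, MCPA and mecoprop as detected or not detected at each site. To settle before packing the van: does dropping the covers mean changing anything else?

At 0.5 m/s the still layer of water over a disk is thin, so the cover would normally provide much of the resistance to uptake. Without it, sampling could be several times faster, perhaps a few tenths of a litre to a litre or more daily, and more dependent on local flow. That would invalidate a covered-disk calibration, but you are not calculating concentrations. For detection, faster uptake helps: even half a litre cleared at 20 ng/L supplies 10 ng, a workable amount for GC-MS.

Competition for the disk is the more serious question. Its capacity is a fraction of a milliequivalent, while river water commonly carries a few milliequivalents per litre of bicarbonate, chloride and sulfate, vastly more than the herbicides. A bare disk could therefore exchange much of its original counter-ion well within two days. However, that does not switch off uptake, because these aromatic acids can still displace small inorganic ions and also have affinity for the polymer. Accumulation may level off early, but at a steady river concentration a cover would mainly slow the approach to the same plateau. Some of an early pulse could wash back out, though a bare disk would also have caught more of it initially.

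Covers also limit fouling and damage. Two days at 17 °C allows little biofilm compared with a deployment of weeks, the cages keep off large debris, and triplicates allow for an occasional torn disk. Extra silt and humic material could affect elution or methylation, but your matrix spikes go onto deployed disks and so experience that same burden. The field blanks cover contamination from handling exposed surfaces.

For a two-day survey reported as detected or not detected, nothing else needs changing. Leave the covers off and pack the van.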